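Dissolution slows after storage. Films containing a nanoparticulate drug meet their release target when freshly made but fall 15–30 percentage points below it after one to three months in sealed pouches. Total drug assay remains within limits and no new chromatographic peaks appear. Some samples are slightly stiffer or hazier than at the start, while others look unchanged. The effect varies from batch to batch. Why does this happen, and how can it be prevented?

The likeliest cause is physical ageing driven by residual moisture. Water mobilises the polymer, letting nanoparticles aggregate, grow or, if amorphous, crystallise. None of this changes the assay or impurity profile, and sealed pouches trap whatever water remained after drying, which could explain the batch variation.

Compare aged and fresh films from good and bad batches, measuring water by Karl Fischer, disintegration time and particle size after redispersion. Then work through these causes:

- Aggregation or particle growth gives larger redispersed particles and often haze. If brief sonication restores the size, suspect aggregation and improve stabiliser coverage, for example with HPMC plus a little SDS, or lower the loading. For true growth, narrow the starting size distribution and avoid excess surfactant or plasticisers that dissolve the drug.
- Crystallisation or a polymorph change shows up by XRD, DSC or Raman, often before the film looks different. Dry more thoroughly, reduce plasticiser and add an inhibitor such as copovidone or HPMCAS. This is the first suspect if the particles start amorphous.
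- Matrix ageing gives stiffer films that disintegrate slowly while the particles remain unchanged. Look for water or plasticiser loss and the same change in aged placebo. Use a less mobile plasticiser or a lower viscosity polymer, and avoid gelatin, which can crosslink, or PVA grades that crystallise readily.

For prevention, dry to a defined water content or water activity instead of for a fixed time, pack at controlled humidity, and use foil laminate pouches with verified seals. Trial a desiccant before adopting it, as overdrying makes films brittle. Weighing pouches during storage is an easy way to spot moisture exchange.

Screen changes for two to four weeks at 40 °C and 75% relative humidity, with refrigerated controls, then confirm at 25 °C because heat can change the mechanism. If amorphous particles still won't hold, switch to nanocrystals of the stable form, or use refrigerated storage if the controls support it.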